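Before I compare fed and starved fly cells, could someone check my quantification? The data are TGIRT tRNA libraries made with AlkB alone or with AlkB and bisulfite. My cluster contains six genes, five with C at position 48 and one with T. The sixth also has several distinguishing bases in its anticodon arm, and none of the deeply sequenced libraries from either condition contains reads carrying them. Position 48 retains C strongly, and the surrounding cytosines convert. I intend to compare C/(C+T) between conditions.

Your planned comparison is fine. The time to worry about a cluster with both C and T genes is when the T genes actually contribute RNA. If their uridine carries a modification such as acp3U, typically at 20, 20a or 20b, AlkB leaves it in place and TGIRT frequently produces a read showing C. That can pass for methylation.

Your sixth gene contributes no detectable transcripts in either condition. You established this from its anticodon arm, so the conclusion does not depend on how position 48 was read. The expressed pool therefore encodes only C there.

In the mixture expression, retention ≈ f·m + (1−f)·e, the C-encoding transcript share f is 1. The uridine miscall rate e drops out, leaving retention equal to the conversion-resistant fraction m. Do not divide by five-sixths, since gene counts are not transcript shares.

Calculate C/(C+T) for each biological replicate and compare fed with starved cells as usual. Position 48 is a recognised m5C site, and conversion of the surrounding cytosines supports that reading.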